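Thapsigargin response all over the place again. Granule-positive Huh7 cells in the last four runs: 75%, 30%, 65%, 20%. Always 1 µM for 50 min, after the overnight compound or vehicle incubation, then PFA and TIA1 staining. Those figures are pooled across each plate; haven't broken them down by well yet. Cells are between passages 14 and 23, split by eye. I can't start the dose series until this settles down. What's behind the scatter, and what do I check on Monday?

My best bet is cell density, since you split by eye and crowded cells often respond less. First rescore the existing plates by well, separating vehicle from compound, because pooling could hide a compound effect. Overnight inhibition of splicing or transcription, for example, can suppress granules, so if only compound wells are low, check cytoplasmic mRNA by oligo(dT) FISH.

- If the response tracks nuclei per field, seed counted cells for 60 to 70% confluence at treatment.
- If whole runs are low regardless of density, suspect the thapsigargin, which sticks to plastic and binds serum. Use single-use DMSO aliquots, diluted just before dosing, and one serum lot.
- If edge or last-dosed wells differ, keep plates warm and stagger fixation to match dosing.

On Monday, seed three densities, then compare old and fresh thapsigargin at 50 and 90 minutes, since 50 may catch the response still rising. Include 0.5 mM arsenite. If that varies too, thaw earlier cells and test for mycoplasma.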